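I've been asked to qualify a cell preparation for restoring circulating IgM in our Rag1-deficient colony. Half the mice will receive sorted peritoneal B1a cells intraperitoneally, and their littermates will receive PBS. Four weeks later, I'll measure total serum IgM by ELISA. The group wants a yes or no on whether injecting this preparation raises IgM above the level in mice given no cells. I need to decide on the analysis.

A sorted B1a graft makes me think about what the mice will carry later. Some labs, though not others, find both B1a and B1b cells in such recipients. Anyone crediting antibody to a particular subset therefore has to count both in each mouse, since a mixed animal's serum could owe its IgM to either.

My question, however, is whether the injection raises IgM compared with no cells. Whatever grows from the preparation is part of its effect. The answer would be the same whether the secreting cells were CD5-positive or CD5-negative, so subset counts would not change the decision.

I'll allocate littermates at random, bleed both groups on the same day and run serum dilutions against an IgM standard, with both groups on each plate. I'll plot one value per mouse. The PBS animals should fall below the detection limit, so I'll report how many recipients exceed it and their concentrations. If recipients clearly exceed the controls, I'll conclude that this preparation restores circulating IgM and approve it for use.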